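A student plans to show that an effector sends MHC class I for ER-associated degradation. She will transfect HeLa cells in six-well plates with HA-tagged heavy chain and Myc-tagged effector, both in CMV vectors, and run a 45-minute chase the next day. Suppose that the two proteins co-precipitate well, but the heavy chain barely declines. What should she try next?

Her design supplies one component in bulk while relying on the cell for everything that processes it. A protein far above its natural abundance often escapes its usual controls, plausibly because it outnumbers the partners that impose them. Electrophysiologists meet this pattern in TRPM6/TRPM7 ion channels, which reportedly resist inhibition by magnesium-ATP when overexpressed, although native currents are substantially inhibited. The reason for that discrepancy is unresolved.

Here the abundant protein is the heavy chain, and the control is disposal. The effector only delivers its target, which the cell's own factors must then ubiquitinate and extract from the membrane. These are probably saturated, so adding effector would not help, and she could wrongly decide that it binds without causing degradation.

She should lower the substrate first, because CMV-driven MHC class I can stay largely stable in HeLa even when bound by a working effector. She should move it to the weaker SFFV U3 promoter, leave the effector under CMV, and try 50 to 500 ng of substrate plasmid per well at constant total DNA. If the fraction surviving falls as expression drops, the higher level was masking degradation. She should keep the lowest reliably quantifiable dose, check that the fraction has levelled off there, and only then titrate the effector and repeat the chase.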